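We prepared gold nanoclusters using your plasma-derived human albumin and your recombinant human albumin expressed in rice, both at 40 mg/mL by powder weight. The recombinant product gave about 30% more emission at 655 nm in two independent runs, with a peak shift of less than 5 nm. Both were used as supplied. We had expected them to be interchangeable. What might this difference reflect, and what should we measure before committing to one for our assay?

The likeliest explanation is a difference in bound ligands or purity. Plasma albumin may carry fatty acids and stabilizers such as octanoate or N-acetyltryptophan, while rice-derived albumin has its own lipid profile. Bound fatty acids and higher purity both tend to brighten clusters in bovine albumin, and may do so in human albumin. Protein content per gram and thiol oxidation may also differ. The small peak shift suggests similar emitters, differing in yield or efficiency.

I would check the following, in order:

1. Compare the certificates of analysis for purity, fatty acids, stabilizers, moisture and salt.
2. Repeat at matched protein concentration and reaction pH. Use absorbance at 280 nm (about 0.53 for 1 mg/mL over 1 cm), dialyzing first because N-acetyltryptophan interferes.
3. Divide integrated emission by absorbance at the excitation wavelength, kept below 0.1. A remaining gap indicates a different quantum yield.
4. Charcoal-defat both proteins and repeat. Convergence would implicate bound ligands. Then add six moles of palmitic acid in ethanol per mole of albumin, before or immediately after synthesis. Brightening over an ethanol-only control would point to fatty acids.
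5. If the gap persists, measure free thiol by Ellman's assay and aggregates by size exclusion chromatography.

Before committing, compare blank variability, analyte response and stability in your actual assay, ideally across three lots of each, since two runs cannot separate a source effect from a lot effect. If the recombinant product performs as well, take the extra brightness and reserve one lot for the project.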